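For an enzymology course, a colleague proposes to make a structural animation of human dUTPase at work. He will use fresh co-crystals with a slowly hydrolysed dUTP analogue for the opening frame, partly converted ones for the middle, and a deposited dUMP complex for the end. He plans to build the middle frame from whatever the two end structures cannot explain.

The weak point is the assumption that the deposited dUMP represents product in his own drops. For Mason-Pfizer monkey virus dUTPase with α,β-imido-dUTP, the familiar pose leaves unexplained density at bonding distance from the α-phosphorus, while product in completely reacted co-crystals puts an oxygen there. His procedure could thus turn an ordinary mixture into a pentacovalent frame.

Whether the human enzyme shares this behaviour remains open, so he should check by superposition. Weak leaving-group density, together with a deposited product oxygen inside any extra peak, would justify keeping his reference.

If the peak remains vacant, the first thing to try is a sibling co-crystal, grown the same way and aged until its omit maps show no leaving group. That takes longer than 4 days in the viral system, and his timing may differ. He can then test substrate at the leaving group's occupancy, with aged product making up the remainder. I recommend approving the plan with a row of drops set aside for ageing.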